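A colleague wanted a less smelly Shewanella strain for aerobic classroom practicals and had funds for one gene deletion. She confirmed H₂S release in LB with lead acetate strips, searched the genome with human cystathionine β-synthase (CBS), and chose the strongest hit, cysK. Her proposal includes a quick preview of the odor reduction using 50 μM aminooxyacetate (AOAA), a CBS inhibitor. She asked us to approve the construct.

This deletion will probably make the smell worse. Despite resembling CBS, CysK is a cysteine synthase that consumes sulfide, and that consumption can matter even in LB. AOAA attacks its pyridoxal phosphate cofactor, so expect the preview to darken the strips as other enzymes keep producing sulfide. Sort the hits by reaction and target a producer, such as the γ-lyase MdeA. The AOAA effect is known only from S. oneidensis, and its mechanism is inferred, so first compare treated and untreated cultures using unsaturated strips, normalized to cell density.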